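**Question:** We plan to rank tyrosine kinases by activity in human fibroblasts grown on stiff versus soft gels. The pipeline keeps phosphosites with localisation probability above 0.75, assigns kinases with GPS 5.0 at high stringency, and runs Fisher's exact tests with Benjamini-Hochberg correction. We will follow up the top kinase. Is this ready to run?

**Best answer:** One step assumes that being choosier about each candidate's evidence helps you choose between candidates. If their strongest evidence is the same evidence, it does the reverse.

Here the evidence is predicted sites, and GPS tyrosine models may all favour the best-studied ones. Whatever the cause, their sets overlap more at high stringency (4% false positives) than at low (15%), including between distant families. Your winner could be riding on another kinase's substrates, and multiple-testing correction won't reveal that.

Before running, replace the fixed high setting with a measured choice. At 15%, 9% and 4%, count kinases whose intersection with another set is at least about half their union. Check too whether assignments per site at 4% increase with database listings, suggesting study bias. Use the setting with the fewest such kinases and adequate coverage, most likely 15%, and follow up your top hit together with any strongly overlapping partners.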